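Dear student,

When a count of dividing cells rises, whose division is it? In the brown fat of chilled mice, the macrophage marker F4/80 also labels dendritic cells, a different immune population. These probably supply most of the division signal, so macrophages get undeserved credit. Any label used beyond the setting where it proved exclusive can gather strangers into the count.

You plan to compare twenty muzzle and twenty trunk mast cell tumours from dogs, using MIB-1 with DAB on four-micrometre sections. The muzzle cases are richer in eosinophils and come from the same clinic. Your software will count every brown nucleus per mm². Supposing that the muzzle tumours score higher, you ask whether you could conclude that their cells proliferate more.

Brown colour is your F4/80, and granulocytes are your dendritic cells. The difference is that granulocytes need not divide to be counted, because they often stain weakly and nonspecifically. They can inflate the muzzle scores, even per unit area, and suggest a site effect that isn't there.

Their faintness offers a remedy. Grade the nuclei by DAB intensity and report strong nuclei per mm². On a scale from 0 (darkest) to 255, start with strong below 70, and adjust on inflamed slides until granulocytes fall outside it. This appears to reduce the bias, though it isn't proven tumour-specific. Before claiming a site effect, repeat the comparison without tumours whose inflammatory cells exceed 10% of their tumour cells.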